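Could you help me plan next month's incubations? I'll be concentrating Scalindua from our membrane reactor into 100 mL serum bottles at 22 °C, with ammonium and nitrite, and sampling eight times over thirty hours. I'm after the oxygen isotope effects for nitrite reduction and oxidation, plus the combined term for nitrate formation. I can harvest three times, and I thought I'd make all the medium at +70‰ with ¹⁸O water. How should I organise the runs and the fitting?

Divide each harvest among four waters, such as unlabelled, +26, +57 and +110‰, giving twelve bottles. With concentrated Scalindua, the fitted oxidation effect falls and the reduction effect rises as the water gets heavier, by several per mil across this span. Replicates at +70‰ could agree beautifully and never show it.

Fit each bottle on its own, with exchange between nitrite and water included. Compute the nitrate term E as two thirds of the oxidation effect plus one third of the water-incorporation effect. Graph the oxygen effects, E and any fitted nitrogen effects against water δ¹⁸O. That makes the drift visible but leaves it in your estimates.

Where you see a trend, refit all waters at a common biological exchange rate, using 0.108, 0.120, 0.132, 0.150 and 0.180 per hour in turn. Treat this only as a sensitivity check. The reduction trend should flatten at 0.150, but expect the oxidation trend to stay.

Combine waters only where precise estimates agree and don't simply return their priors. Publish everything else by water, with the range as its uncertainty.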